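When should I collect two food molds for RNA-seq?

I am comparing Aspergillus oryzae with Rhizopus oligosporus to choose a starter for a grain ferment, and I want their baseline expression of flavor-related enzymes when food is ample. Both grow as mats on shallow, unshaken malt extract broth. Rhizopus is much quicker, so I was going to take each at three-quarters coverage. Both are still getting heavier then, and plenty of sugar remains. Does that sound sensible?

A mycelium can go on gaining weight after it has used up the free amino acids in its broth, even with sugar left over. Your observations therefore cannot show that either mold is well fed. Matching coverage does not help, because species can react differently to the same shortage.

Pick the harvest from what remains in the liquid. Keep the broth batch and depth constant, and reserve a sterile portion. For each mold, collect broth at several points between 10% and 80% coverage. Remove hyphae and protein, then run ninhydrin against glycine standards, remembering that ammonium also reacts. Divide each concentration by that of the sterile portion.

Schedule collection where at least about half remains, combining small mats if necessary. For oomycetes in rye broth, that can mean only a fifth of the surface, but your molds need their own calibration. If another nutrient runs out sooner, follow that one.

Assay every final dish too, and exclude those outside limits chosen beforehand. Keeping 40–70% is plausible, though unvalidated, so compare some earlier samples. Check that both molds leave similar concentrations, and report them.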